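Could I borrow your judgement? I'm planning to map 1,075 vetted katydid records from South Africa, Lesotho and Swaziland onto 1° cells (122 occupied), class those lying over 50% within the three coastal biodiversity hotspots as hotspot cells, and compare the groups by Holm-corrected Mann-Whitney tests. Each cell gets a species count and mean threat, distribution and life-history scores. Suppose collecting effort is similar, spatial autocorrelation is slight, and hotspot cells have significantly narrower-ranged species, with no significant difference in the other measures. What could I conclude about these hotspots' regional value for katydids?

My first thought is whether finding narrow ranges in hotspots is circular. These hotspots were defined by plant endemism and habitat loss, though, so katydids provide an independent test. I would want distribution scores to reflect whole ranges, but truncation at national borders should mainly shrink the ranges of northern savanna species, which is unlikely to manufacture your result.

I'm more concerned about what the species counts can show. With about nine records per occupied cell, even equal effort could conceal substantial richness differences. Counts per cell also differ from regional richness: narrower-ranged species can replace one another between cells, giving the hotspots a larger total fauna despite similar local counts. That limits the richness conclusion, but gives me no reason to discard the range difference.

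I would conclude that the hotspots, taken together, are regionally valuable because their katydid assemblages are more range-restricted, so habitat lost there would tend to remove more of each species' range. I would report no detected difference in richness per cell, threat or life history, without claiming equivalence or that each hotspot contributes equally. To say how much of the fauna depends on them, I would also count the species recorded only within hotspots.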